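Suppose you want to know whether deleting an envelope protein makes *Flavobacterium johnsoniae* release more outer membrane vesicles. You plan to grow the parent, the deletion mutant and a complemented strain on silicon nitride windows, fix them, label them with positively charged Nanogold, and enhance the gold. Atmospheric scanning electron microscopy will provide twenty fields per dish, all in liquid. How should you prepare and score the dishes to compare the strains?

Follow the gold with a full heavy-metal counterstain, called modified NCMIR staining. Enhanced gold shows this organism's outer membrane and filaments clearly, but leaves released vesicles indistinct even when shedding is heavy. All three strains could therefore give sharp pictures and low counts, whatever their real differences. The counterstain makes the vesicles countable.

Grow the cells overnight in liquid medium on the windows and process them there. Work in a fume hood, at room temperature unless stated, rinsing with double-distilled water between labeling, enhancement and staining treatments. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes and gold-enhance for 10 minutes.

Now carry out the entire counterstain. Wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4, and apply 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer for 20 minutes. Continue with filtered 1% thiocarbohydrazide for 20 minutes and 2% aqueous osmium tetroxide for 30 minutes. Leave the dishes in 2% uranyl acetate overnight at 4 °C, then apply 0.4% lead citrate for 2 minutes. Image in glucose solution, which scavenges radicals.

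Before believing any low count, image a vesicle-rich strain with and without counterstain, and stain a dish containing only medium. Vesicles that appear only after counterstaining, with a clean blank, rule out counting by gold alone. If the blank contains particles, or neither preparation shows vesicles, check by negative-stain transmission electron microscopy.

The improvement is known from visual comparison, so there is no established factor for correcting gold-only counts. Only material near the window is seen, which also means that you aren't measuring total release. Counterstain all three strains, and compare them as vesicles per cell and per area.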